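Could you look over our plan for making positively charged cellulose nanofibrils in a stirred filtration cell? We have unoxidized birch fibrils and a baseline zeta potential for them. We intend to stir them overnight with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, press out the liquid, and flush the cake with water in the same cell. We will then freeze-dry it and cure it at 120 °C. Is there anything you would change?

Change the pH to 8. At pH 4 the silane condenses slowly, so your flush will probably remove nearly all of it before curing can fix it. Hydrolyze it for two hours at pH 8, combine it with the fibrils in roughly 2:1 water/methanol, recheck the pH, and stir for 24 hours unheated. Then flush, dry and cure as planned. Expect some aggregates, and look for them by electron microscopy. The evidence covers only one fibril type, so confirm that an ethanol-washed portion has a positive zeta potential while untreated fibrils remain negative.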